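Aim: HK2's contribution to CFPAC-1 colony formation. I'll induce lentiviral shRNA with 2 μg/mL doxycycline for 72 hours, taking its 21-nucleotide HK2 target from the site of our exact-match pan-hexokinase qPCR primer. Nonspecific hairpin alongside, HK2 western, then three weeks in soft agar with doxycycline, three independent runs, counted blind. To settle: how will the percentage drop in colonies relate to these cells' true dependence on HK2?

I'll imagine that the western shows good HK2 knockdown, the nonspecific hairpin is harmless, all three runs agree, and the conclusion is still wrong. What could have slipped through? Doxycycline at 2 μg/mL for three weeks can impair mitochondrial translation and push cells towards glycolysis. Provided the control hairpin also gets doxycycline, its direct effect is accounted for. Some extra sensitivity to hexokinase loss could remain, but I'd expect that to be secondary.

Going further back, I reach the choice of target. A primer that matches the hexokinases exactly sits on sequence they share, so a 21-nucleotide target taken from that site should also be present in HK1 and any other family member the primer covers. That makes HK1 a fully or almost fully matched target of the hairpin. Transcript context may alter the efficiency, but substantial silencing is what I'd expect. An HK2 western can't see it, and a nonspecific hairpin doesn't reproduce it.

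Would that change the answer? It would be harmless only if HK1 contributed little in these cells. But HK1 is broadly expressed, very likely including in CFPAC-1, and it is the main enzyme that would keep phosphorylating glucose once HK2 is gone. Losing both should hurt colony growth considerably more than losing HK2 alone.

So I expect the percentage drop to overstate true HK2 dependence, because it will measure combined hexokinase depletion, and the size of the excess can't be recovered from these data. I'd redesign with two independent hairpins against HK2-specific sequence, such as its 3′ UTR, checked against HK1, HK3, GCK and HKDC1. I'd then confirm by western that HK1 is preserved, and rescue with hairpin-resistant HK2 at near-endogenous levels, since overexpressed HK2 could also cover for lost HK1.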